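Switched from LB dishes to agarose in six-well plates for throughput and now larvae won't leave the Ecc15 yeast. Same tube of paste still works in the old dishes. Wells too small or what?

I'd suspect losing the LB before the well size. Larvae leave Ecc15 yeast on nutrient agar but tend to stay on agarose or plain agar. Cells from an overnight culture apparently need fresh nutrients from the plate to make the repellent cue, and yeast paste alone isn't enough.

1. Run LB agar and agarose in both dishes and wells, with the same paste and a clean yeast control for each.
2. If leaving follows the LB, pour your wells with it, matching the old depth and drying time. Apple juice agar also works.
3. If wells fail on both, larvae may be leaving, hitting the wall and returning. Film them, and try a smaller patch with proportionally fewer larvae.

Let the paste sit equally long on every surface before adding larvae. Thirty minutes at room temperature works. If wells still fail, image several 60 mm LB dishes under one camera.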